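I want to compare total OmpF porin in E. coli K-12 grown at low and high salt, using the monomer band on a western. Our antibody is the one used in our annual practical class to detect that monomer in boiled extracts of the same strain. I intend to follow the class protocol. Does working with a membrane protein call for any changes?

No, your protocol suits this measurement.

There are membrane-associated proteins whose signal disappears on boiling. Native Helicobacter pylori ComFC does this with at least one antibody, despite being small and globular. That is why a first blot with an untried antibody or membrane-associated target deserves both heated and unheated lanes.

Your antibody, however, is already used to detect this very protein in boiled extracts of this very strain. You know that the signal survives the preparation you intend to use.

Leaving out the heat would actually damage your experiment. OmpF forms sturdy trimers that remain assembled in unheated SDS. They migrate away from the unfolded monomer, so the band you plan to measure would no longer represent the total. Heating separates and unfolds the subunits, bringing them into one band.

Load equal amounts of total protein from the two salt conditions, put them on the same gel, and avoid saturating the image. Boil both sets in SDS sample buffer just as the class does.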